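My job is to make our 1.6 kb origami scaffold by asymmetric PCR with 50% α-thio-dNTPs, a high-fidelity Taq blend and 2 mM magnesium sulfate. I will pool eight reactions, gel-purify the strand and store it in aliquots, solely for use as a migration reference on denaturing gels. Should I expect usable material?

That is a forceful setting, and forcing a reaction can cost more than it gains. Ketone labelling for mass spectrometry comes to mind, where a large reagent excess inexplicably gives less product.

With thio scaffolds, the serious penalty comes during assembly. At 50% they fold badly, perhaps through weakened pairing, which is why serum work calls for only 15–20%. But that failure needs a folding step, and my strand will never meet a staple. It only has to be full length.

Synthesis tolerates this mixture, so I expect a usable band at about half the normal yield or better. I'll keep the 50% recipe, purify and quantify the pooled product, and aliquot it as planned.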